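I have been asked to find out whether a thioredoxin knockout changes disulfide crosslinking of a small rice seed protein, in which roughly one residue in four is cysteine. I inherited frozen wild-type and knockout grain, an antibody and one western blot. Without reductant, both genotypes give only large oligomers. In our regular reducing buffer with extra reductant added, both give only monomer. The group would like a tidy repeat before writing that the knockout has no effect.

Repeating those lanes won't settle it. One disulfide can hold a subunit in an oligomer as well as six can, so both genotypes could look identical despite different crosslinking. Partial reduction should release lightly linked subunits first. I'll lyse with N-ethylmaleimide, split each lysate across 0, 1, 4, 10 and 30% β-mercaptoethanol, heat identically and run the genotypes side by side. Those doses are a starting guess, and even 4% may reduce this protein only partly. Wherever wild type shows both forms, I'll compare oligomer/(monomer + dimer + oligomer), then repeat that dose with independent extracts.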